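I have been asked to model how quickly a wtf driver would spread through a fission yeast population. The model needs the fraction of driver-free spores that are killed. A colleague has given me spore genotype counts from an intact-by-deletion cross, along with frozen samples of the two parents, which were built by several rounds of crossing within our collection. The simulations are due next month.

First I must sequence the driver and its closest paralogs, especially antidote-only ones, in those two frozen parents. Any cross in their history could have copied driver sequence into a paralog and made it an antidote. I would then mistake rescued spores for weak killing, and every simulation would inherit the error.

I will Sanger-sequence whole genes amplified from unique flanks, then compare each with its reference, the other parent and the driver, watching for copied last-exon tracts and altered repeat counts.

Transmission is T = 1/[2 − k(1 − p)], where k is the fraction of unprotected spores killed and p is the fraction of driver-free spores inheriting a fully effective suppressor. My shortcut, k = 2 − 1/T, therefore holds only without suppression. With an unlinked suppressor in one parent, p is one half, and I would underestimate k by half.

If an allele looks suspicious, I will delete that locus in both parents, cross again and compare. Nobody knows how often this happens, so I need to check these particular strains before fitting anything.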